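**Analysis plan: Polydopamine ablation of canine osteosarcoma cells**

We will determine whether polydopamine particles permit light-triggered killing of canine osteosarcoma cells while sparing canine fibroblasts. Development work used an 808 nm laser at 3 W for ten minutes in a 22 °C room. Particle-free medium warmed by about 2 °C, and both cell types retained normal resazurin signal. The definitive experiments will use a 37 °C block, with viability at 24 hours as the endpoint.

**Working assumption.** We will treat 3 W as injurious on the block. Starting at body temperature can leave cells tolerating only a third to a fifth of their bench power. Thermal dose at a projected 39 °C will not count as evidence of safety, because bulk readings may understate heating at the monolayer. The expected reduction has a narrow evidence base in mouse cells and will guide only our search range.

**Power selection.** Each cell type will receive 0, 0.3, 0.6, 0.9, 1.2 and 1.5 W without particles, under final assay conditions. Viability will equal (irradiated signal − blank) / (unirradiated signal − blank), with time on the block matched. Counts will accompany death staining to detect missing cells. We will select a power below the first decline in the more sensitive type, requiring at least 90% viability across three experiments. A nonsignificant difference alone will not qualify.

**Main comparison.** Using a separately established nontoxic particle concentration, followed by washing, we will compare untreated, light-only, particle-only and combined groups. We will attribute killing to the combination only if both single treatments preserve viability, and will report irradiance and starting temperature.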